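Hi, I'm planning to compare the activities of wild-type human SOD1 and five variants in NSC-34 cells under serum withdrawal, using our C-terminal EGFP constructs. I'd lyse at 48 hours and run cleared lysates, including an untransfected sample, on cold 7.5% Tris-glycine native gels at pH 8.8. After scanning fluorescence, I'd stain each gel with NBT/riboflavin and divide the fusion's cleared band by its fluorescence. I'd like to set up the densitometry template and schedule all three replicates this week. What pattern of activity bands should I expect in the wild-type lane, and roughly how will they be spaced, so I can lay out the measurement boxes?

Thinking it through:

NSC-34 cells supply mouse SOD1, so I can expect up to three SOD1 dimers: the endogenous one at about 32 kDa, a possible mouse and fusion heterodimer near 60 kDa, and the fusion homodimer near 90 kDa. Mitochondrial SOD2 may add a faint, slow band. It is tempting to draw a well-spaced ladder with the fusion high above the endogenous enzyme.

But native mobility depends on charge as well as size, and a 7.5% gel sieves proteins this small only modestly. Mouse SOD1 is less negatively charged than human SOD1 and runs more slowly on native gels. EGFP adds bulk, but also substantial negative charge at pH 8.8. The fusion's extra charge could therefore offset much of its extra drag, putting it close to mouse SOD1, with any heterodimer crowded into the same region. NBT clearings are broad, so nearby bands merge easily.

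That would matter for the ratio. Fluorescence would locate the fusion correctly, but the clearing there could include endogenous activity, making an inactive variant look partly active. Variants that alter charge could also shift into or out of the overlap. The untransfected lane will locate mouse SOD1, although simple subtraction is imperfect if some has moved into heterodimers. I'm less worried about losing EGFP fluorescence, since the gel is cold and native and is scanned before staining.

My expectation for the wild-type lane is one broad SOD1 clearing or a tight cluster, with fusion and endogenous activity overlapping or barely separated, plus perhaps weak SOD2 above. I'm moderately confident of the crowding and can't give dependable distances. Before fixing boxes or scheduling the replicates, I would run one pilot with untransfected and wild-type lysates and overlay fluorescence on activity. If they overlap, move to a higher percentage gel, around 12%, so that size separates them.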